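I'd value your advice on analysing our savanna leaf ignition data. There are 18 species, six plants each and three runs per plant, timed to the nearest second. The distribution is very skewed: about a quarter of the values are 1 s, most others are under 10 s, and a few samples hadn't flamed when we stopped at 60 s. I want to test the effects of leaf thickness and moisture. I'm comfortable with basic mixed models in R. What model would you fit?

I'd fit a lognormal mixed model with censoring, also called an accelerated failure time model. It handles the skew, the rounding and the samples that never flamed.

1. Code each time as an interval, so 4 s becomes 3.5 to 4.5. Treat 1 s readings as left-censored at 1.5 and non-ignitions as right-censored at 60.
2. Add a column called cens containing "left", "interval" or "right". Put the lower bound or censoring limit in time, and the upper bound in upper, repeating the limit for left- and right-censored rows.
3. Log thickness, standardise both predictors, and use brms, whose syntax resembles lme4: `brm(time | cens(cens, upper) ~ thickness + moisture + (1 | species/plant), family = lognormal(), data = d)`. A normal(0, 1) prior on the slopes is reasonable.
4. Check convergence and whether the model reproduces your proportions of 1 s readings and non-ignitions. Compare a Weibull if it fits poorly.
5. Report exponentiated slopes as time ratios, where 1.5 means 50% longer to ignite per standard deviation.

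Thickness and moisture often covary, so check their correlation. If they vary mainly between species, your effective sample size is nearer 18 than 324, so keep the model small. Splitting each predictor into species means and deviations separates effects between and within species.

See which species supply the 1 s readings. Fine grass leaves can ignite on contact with a heater disc, so if that was your setup, ties among them may reflect the test. Separating them would probably need reruns on mesh above the disc.

As a cross-check, run lmer on log time with non-ignitions set to 60, expecting somewhat flattened slopes.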